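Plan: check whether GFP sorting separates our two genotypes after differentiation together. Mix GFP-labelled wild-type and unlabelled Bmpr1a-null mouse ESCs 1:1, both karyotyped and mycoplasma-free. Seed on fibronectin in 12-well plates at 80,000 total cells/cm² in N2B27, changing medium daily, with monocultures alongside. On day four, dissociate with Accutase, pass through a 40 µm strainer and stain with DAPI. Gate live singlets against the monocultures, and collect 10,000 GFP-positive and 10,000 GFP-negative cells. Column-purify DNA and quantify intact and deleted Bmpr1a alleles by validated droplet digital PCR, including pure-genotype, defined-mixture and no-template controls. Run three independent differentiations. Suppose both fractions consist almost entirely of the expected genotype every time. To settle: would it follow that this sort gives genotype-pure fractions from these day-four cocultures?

For the conclusion to be wrong, a sorted tube would have to hold many cells of the wrong genotype while its DNA told us otherwise. We can look first at how cells might be misplaced, and then at whether the assay could miss them.

Wild-type cells may silence GFP during neural differentiation and fall into the negative gate. Null cells might acquire fluorescent material from neighbours, or pass through attached to a green cell. Gates set on monocultures would not anticipate all of this. However, we are genotyping the actual coculture fractions by a feature independent of fluorescence. Silenced cells would bring intact alleles into the negative tube, and falsely green null cells would bring deleted alleles into the positive tube. Cell fusion would likewise produce mixed alleles.

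Could the PCR conceal that contamination? Both alleles are measured directly, so we are not inferring one from the absence of the other, and defined mixtures would expose biased detection. Ten thousand cells contain roughly 60 nanograms of DNA, and one percent contamination would contribute roughly 200 allele copies before extraction losses. That is comfortably measurable. Differences in cell cycle could shift DNA fractions slightly from cell fractions, but could not make a substantial contaminant disappear. Free DNA from dead cells would generally make the fractions look less pure.

We might also worry that one genotype outcompetes the other, or that dissociation and gating lose particular cell states. Those effects would change yield and how well the sorted cells represent the well. They would not change the identity of the cells collected, which is all we are claiming.

Yes, the conclusion would follow, and I would go ahead as planned. With that result in three independent differentiations, I would be highly confident that this sort gives essentially genotype-pure fractions, to the level measured, for these lines and gates on day four. The risk of meaningful hidden contamination is low, and no further control is needed.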